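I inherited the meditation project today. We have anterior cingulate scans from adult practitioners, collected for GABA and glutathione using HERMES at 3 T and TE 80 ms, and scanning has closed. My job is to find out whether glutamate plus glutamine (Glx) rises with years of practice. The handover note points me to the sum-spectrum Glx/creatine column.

That column avoids subtraction, but adult sum-spectrum Glx usually scatters more than GABA-difference Glx and can follow linewidth. The difference spectrum uses every transient too, so I will prespecify it, adjust for linewidth and keep the sum as a sensitivity analysis. My question depends on ordering people, and neither estimate reliably orders them as short-TE PRESS would. Rescaling cannot repair that, so the result stays exploratory. Since other groups report mixed findings, I will check both measures' SD/mean and linewidth correlations before opening the practice histories.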